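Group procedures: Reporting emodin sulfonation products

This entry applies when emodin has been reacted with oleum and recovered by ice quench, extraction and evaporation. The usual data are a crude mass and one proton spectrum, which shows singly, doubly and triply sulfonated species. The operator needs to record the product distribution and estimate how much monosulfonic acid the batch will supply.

A report based on that spectrum would wrongly call the preparation unselective and understate the available product. Sulfonation reverses after workup, and emodin's di- and trisulfonic acids both end up as one monosulfonic acid.

1. Label the first spectrum with the time since quenching, because the distribution is temporary.
2. Stir all the residue in acetonitrile/hexane at room temperature for roughly three hours. No disulfonated isomer is expected to last. Avoid prior neutralization or thorough drying, which could slow the conversion.
3. Measure again at one and three hours, covering both liquids and any solid, to rule out simple redistribution between phases.
4. Divide each species' resolved integral by its proton count and normalize the values to sum to one. Compare with an internal standard too, since fractions alone cannot prove that product has formed.
5. Purify when polysulfonated material is undetectable, and report that endpoint. Any newly formed emodin indicates excessive desulfonation.

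These timings are supported only for emodin, so follow related compounds individually. If a polysulfonated product is the goal, do not leave the acidic crude standing.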